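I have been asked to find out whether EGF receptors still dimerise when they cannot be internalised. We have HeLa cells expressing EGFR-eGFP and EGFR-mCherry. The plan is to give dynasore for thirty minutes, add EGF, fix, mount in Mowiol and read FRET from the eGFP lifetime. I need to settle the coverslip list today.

Blanks come first, because dynasore fluoresces green and red. It can outlast fixation, permeabilisation, borohydride and rinsing, fill the mountant, and drag the apparent lifetime from roughly 2 ns to 0.7. I would mistake that for strong FRET. A treated donor-only reference cannot fix it, since the drug's photon share varies between cells.

I'll mount cell-free, untransfected and donor-only coverslips with drug or vehicle and inspect both raw channels. Drug-dependent haze or a shortened donor lifetime means changing inhibitor. I'll also check acceptor anisotropy under polarised donor excitation, which real FRET lowers.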